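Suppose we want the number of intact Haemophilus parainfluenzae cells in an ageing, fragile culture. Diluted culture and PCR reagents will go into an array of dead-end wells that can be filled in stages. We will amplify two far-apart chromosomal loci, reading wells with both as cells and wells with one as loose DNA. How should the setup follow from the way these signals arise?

Load the cells in medium, add the PCR mix, and seal immediately with oil. To see why, note that N well-separated cells give about N double-positive wells. If a fraction f breaks beforehand and its loci disperse, about N(1 − f) remain, while single positives multiply. PCR reagents lyse gonococci, plausibly through alkalinity, and might break Haemophilus too, even during a hurried premix. Loading cells first delays contact until each has its well. That gains nothing if f is negligible, so compare both orders in replicate at equal input, and meanwhile count this culture cells-first.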